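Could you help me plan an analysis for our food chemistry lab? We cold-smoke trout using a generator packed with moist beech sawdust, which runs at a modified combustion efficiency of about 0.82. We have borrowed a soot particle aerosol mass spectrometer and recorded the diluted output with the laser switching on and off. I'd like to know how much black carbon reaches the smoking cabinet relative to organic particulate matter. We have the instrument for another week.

Your instrument detects soot by heating it with an infrared laser and counting carbon cluster ions. With smoldering fuel like yours, that heating probably also turns organics into char. The resulting ions, C₅⁺ above all and then the larger ones, can make an all-cluster total about ten times too big. Laser-off subtraction leaves them in.

Build your black carbon value from C₁⁺–C₄⁺ only, and check that your software doesn't include C₅⁺ by default. Estimate C₁⁺ from C₃⁺ using the calibrant ratio, add the four nitrate-equivalent signals, and divide by collection efficiency times a four-ion relative ionization efficiency. Then divide by simultaneous laser-on organics.

Keep fitting up to C₂₅⁺, with C₂H₄O₂⁺ split from C₅⁺, so you can see whether the excluded clusters approach nine tenths of the total.

This approach is only lightly tested, so spend your remaining week collecting quartz filters, both bare and behind Teflon. Get thermal-optical results, subtract the backup's organic carbon, and see whether elemental carbon/(1.8 × organic carbon) matches your ratio.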